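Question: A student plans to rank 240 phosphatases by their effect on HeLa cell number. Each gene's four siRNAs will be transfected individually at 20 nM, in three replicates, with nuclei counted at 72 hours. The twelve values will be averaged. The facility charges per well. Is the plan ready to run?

Model answer: The design buys twelve readings of only four reagents to obtain one score. Where each reagent has a consistent bias, repetition cannot remove it. Nor is separation necessarily needed to reduce it, since a blend probably dilutes the unshared effects and retains the shared one.

The bias here is sequence-specific off-target activity. The student would pay for 2,880 wells, and the tight replicates would overstate how trustworthy the ranking is.

The plan should be revised. A pool can score genes at least as reproducibly as its four siRNAs averaged. Use 5 nM of each in one well and two independent replicates, totalling 480 wells. Take log2(count + 1), calculate robust z scores within plates and average them. Because published experience is mixed, first test a subset both ways, with equal replication, against another vendor's averaged siRNAs. Keep pools unless singles clearly agree better, and put further wells into new sequences for the best candidates.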